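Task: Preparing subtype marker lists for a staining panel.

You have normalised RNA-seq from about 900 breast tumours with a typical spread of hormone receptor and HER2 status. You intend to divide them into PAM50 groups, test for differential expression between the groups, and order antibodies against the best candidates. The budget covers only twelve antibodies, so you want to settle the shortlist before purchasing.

Common mistake: Most pipelines centre on medians from one random, ER-balanced subset and treat the resulting groups as fixed. Even with a large subset, about 5% of memberships depend on the draw, which can reshuffle candidates near your cutoff.

Cause: Subtypes blend into one another. For many tumours, the two best correlations are so close that a small change in centring reverses them.

Remedy: Rebuild the reference before testing any genes.

1. Keep the pipeline's labels for the entire cohort as a first guess.
2. For each PAM50 gene, find the mean uncentred log2 value under each label.
3. Calculate reference = (sum of the K subtype means) / K. Leave out a sparse Normal-like class.
4. Centre the original log2 data on this reference and reassign each tumour by its highest Spearman correlation.

Verification: Restart from about ten random subsets. Any two runs should now differ on around 1% of tumours. Flag those and other close calls, and favour markers that rank well in every run. The candidates still need independent validation, because reproducible groups are not necessarily biologically correct.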